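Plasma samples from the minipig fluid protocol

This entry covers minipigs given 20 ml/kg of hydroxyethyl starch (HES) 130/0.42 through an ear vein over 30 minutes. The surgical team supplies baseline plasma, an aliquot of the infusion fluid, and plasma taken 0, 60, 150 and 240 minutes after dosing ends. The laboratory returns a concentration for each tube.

1. Process plasma and infusate standards alike (hot alkali, ethanol precipitation, acid hydrolysis, neutralization) so that losses match.
2. Report o-toluidine results for every tube, because enzymatic assays miss substituted glucose and substitution has largely finished rising by minute 0.
3. Check agreement with the enzymatic assay using ice-cold baseline plasma, spiked and processed immediately, because the minute-0 starch no longer matches the infusate.
4. Expect o-toluidine to read approximately 15–30% higher from minute 0 through 240. Measure this gap each time, since the evidence is too limited for a fixed correction.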